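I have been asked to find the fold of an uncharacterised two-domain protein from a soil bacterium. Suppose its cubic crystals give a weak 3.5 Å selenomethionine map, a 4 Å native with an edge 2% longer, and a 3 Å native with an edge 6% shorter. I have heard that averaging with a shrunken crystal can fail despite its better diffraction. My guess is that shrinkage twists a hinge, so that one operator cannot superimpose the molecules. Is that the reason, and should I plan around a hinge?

My guess is plausible, but nobody has shown it to be the cause. The effect itself belongs to at least one cubic two-domain protein. There, a lower-resolution partner with an edge 1–2% longer makes a domain identifiable, while the sharper, shrunken partner is reported to give unreadable maps. That shrunken crystal does have a hinge twist within one domain, and it also packs differently. The twist might defeat a single operator, or the starting operator might simply be too wrong to refine. I should therefore plan around the choice of partner, which needs neither explanation.

1. I will confirm that the 4 Å native is non-isomorphous, since otherwise it offers little new phase information. I will also look for high multiplicity and strong outer-shell I/σ, the only conditions under which the advantage is known. A doubled Rmerge is tolerable.

2. I will average the selenomethionine map with that native first, using one rough mask and an assumed operator.

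3. To see whether the pattern carries over to my protein, I will run the identical protocol with the 3 Å native and with no partner, then continue with the best-connected map. If neither partner beats the solo run, indexing, hand, mask and starting phases get checked before any hinge.

4. If the close-cell map is best, I will assign domains in it and search the shrunken crystal by molecular replacement with each domain's density separately. A well-modelled domain should place confidently. A poor one may give only a marginal hit, even where crude coordinates give none.

5. I will try a top hit near Z = 6 if its rotation and translation bring it close to the confident solution. I will build only when combined phases make both domains interpretable.

The fold search will use the model completed at 3 Å. I will leave hinge modelling aside and set up the close-cell run.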